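Materials that share a name and a specification can still differ in whatever nobody measured, and results then follow the supply.

One lot of the respiration inhibitor antimycin A can stop heart-derived cells dividing while others barely slow them, although all raise the same stress marker. Nobody knows why, and repeating the work from one vial only repeats its peculiarity.

Similarly, a virus stock passaged in cells can grow worse than one made from cloned DNA at an equal infectious dose, probably because titration overlooks defective particles. Each pair passes a reassuring check that misses the relevant difference.

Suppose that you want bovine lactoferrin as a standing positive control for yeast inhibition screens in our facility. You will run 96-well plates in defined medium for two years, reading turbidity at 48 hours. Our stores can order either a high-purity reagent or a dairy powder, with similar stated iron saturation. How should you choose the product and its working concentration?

Here the reassuring figure is iron saturation, which says nothing about protein breakage. A dose chosen from it could fail with a different product, making you discard sound plates. Intact lactoferrin can remain about 16-fold weaker than fragment-rich powder even at lower saturation, probably because some fragments are more antifungal. Unlike antimycin users, you therefore have a suspect to measure.

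Bring us each lot for SDS-PAGE at 2 and 100 μg per lane, followed by MALDI-TOF. Test untreated, iron-depleted and iron-loaded portions side by side up to 1,024 μg/ml, so that source and iron vary separately. Do not dismiss fragments because activity withstands dialysis or vanishes with iron. Set your concentration from the measured inhibition, and reserve enough of that lot for the whole screen.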